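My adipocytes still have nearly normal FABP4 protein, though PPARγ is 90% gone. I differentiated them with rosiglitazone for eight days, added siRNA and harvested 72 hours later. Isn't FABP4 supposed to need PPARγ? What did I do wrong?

Probably just the order. FABP4 does need PPARγ for its induction, but you induced it for eight days before the knockdown. The protein is very abundant and long-lived, so what remains at 72 hours can mimic PPARγ independence. There are three explanations to consider, likeliest first:

1. Existing protein has not cleared. PPARγ itself takes a day or two to drop, leaving little time for FABP4 to follow. You can harvest five to seven days after transfection, repeating the siRNA on day three, but waiting may not be enough.
2. Residual PPARγ is still driving transcription. This is especially plausible if rosiglitazone stayed in the medium, so withdraw it about 48 hours before transfecting.
3. Other factors are maintaining expression. C/EBPα helps sustain adipocyte genes, making mature cells less sensitive to partial PPARγ loss. Try adding the antagonist GW9662 at about 10 µM, refreshed daily, to see how much still depends on the receptor.

The quickest check is qPCR for FABP4 at 72 hours, alongside another target such as adiponectin. If FABP4 mRNA is down, that points to leftover protein. If it is unchanged, pursue the other two explanations. If your 90% figure is from mRNA, also blot for both PPARγ isoforms.

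To test induction, withdraw rosiglitazone, knock down PPARγ, then add rosiglitazone or vehicle for 24 hours and compare the rise in FABP4 mRNA against control siRNA. Adipocytes may keep FABP4 high without the drug, so first check that it falls and recovers in controls. If not, transfect a day or two before differentiation, while FABP4 is still low, bearing in mind that this blocks adipogenesis as a whole.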